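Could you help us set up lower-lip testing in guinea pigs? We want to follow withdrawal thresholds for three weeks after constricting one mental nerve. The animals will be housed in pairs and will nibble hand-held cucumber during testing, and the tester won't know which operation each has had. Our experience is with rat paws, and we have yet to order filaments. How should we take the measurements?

Most people would worry about biased scoring of flinches, but your tester is blinded.

I would think harder about moving a familiar test to an unfamiliar target. A test that suits a responsive subject can return nothing from a less responsive one, turning a difference of degree into apparent absence. Antibody stains validated on brightly staining tumour cells, for example, miss most cells that carry only a little of the same protein.

Your dim cell may be the lip of an animal busy eating. If you order a paw set from habit, many lips could outlast the strongest filament, and you might declare them numb or overlook a real fall in threshold.

That is only a suspicion in guinea pigs. However, rats trained to rear and eat continuously from the fingers have chin thresholds averaging 16–32 g, so their series must reach 40 g, well past the usual 15 g.

Train your animals to feed steadily, have filaments up to 40 g available, and work upwards cautiously in a pilot. Accept the range once three baselines fall inside it. Keep food and fasting constant. Finally, compare each side with its own baseline and with shams, because in rats the uninjured threshold can rise after surgery and make an unchanged injured side look hypersensitive.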